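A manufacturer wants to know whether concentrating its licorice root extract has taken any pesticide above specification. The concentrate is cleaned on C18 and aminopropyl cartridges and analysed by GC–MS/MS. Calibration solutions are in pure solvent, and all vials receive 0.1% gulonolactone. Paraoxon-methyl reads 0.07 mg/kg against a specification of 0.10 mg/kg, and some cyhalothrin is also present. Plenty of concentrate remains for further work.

The paraoxon-methyl in the sample meets gulonolactone and plant matrix together, whereas in the standard it meets gulonolactone alone. That difference can roughly halve its response, and that of fenchlorphos oxon, despite the enhancement normally expected of oxons.

To see the consequence, let a solvent standard at concentration x give the response A = kx. If matrix multiplies sensitivity by f, a spike added after cleanup gives B = kfx. If a fraction p survives preparation, a spike added before extraction gives C = kfpx. A real residue therefore reads fp times its true value. With fp near one half, 0.07 mg/kg would mean about 0.14 mg/kg. A steady factor acting on both ion transitions leaves ion ratios and precision looking normal.

The equations show how to find each factor.

1. Confirm the cleanup in licorice. Aminopropyl eluted with ethyl acetate is a sensible start, since PSA can give poor recovery of these oxons and bare silica can retain polar metabolites.
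2. Prepare A, B and C at equivalent levels on either side of 0.10 mg/kg, in triplicate, and subtract unspiked responses. Do this with and without gulonolactone, because the protectant may itself lower f for the oxon while improving cyhalothrin.
3. Calculate f = B/A, p = C/B and R = C/A. The matrix effect is f − 1.
4. Require R of 70–120% and RSD of at most 20% under the final conditions, revalidating all analytes if the protectant changes.
5. If p is low, change the preparation. If f is low, try omitting protectant for that analyte, or use matrix-matched calibration or standard addition so that f cancels.
6. Verify the remedy with an independent spike at 0.10 mg/kg, then requantify.

Meanwhile, hold the concentrate and treat reading/R as an estimate only. The interaction is unproven, and one half is a provisional figure from thin evidence that may not hold for licorice.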